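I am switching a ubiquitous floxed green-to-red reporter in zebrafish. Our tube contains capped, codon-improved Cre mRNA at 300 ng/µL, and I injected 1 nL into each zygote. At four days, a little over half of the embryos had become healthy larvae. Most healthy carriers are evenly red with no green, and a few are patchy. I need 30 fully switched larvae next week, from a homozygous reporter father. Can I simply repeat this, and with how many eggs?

Evenly red larvae arise when Cre removes the green cassette early enough for essentially all cells to inherit the switched reporter. Patchy larvae arise when some lineages escape.

Widespread escape is a real concern when people inject TAT-Cre protein at the picogram doses they use for RNA. Protein is not replenished, which is probably why it takes about 1 ng. Your tube, however, holds mRNA, which the embryo translates repeatedly. Your 1 nL delivers 300 pg, an appropriate amount for codon-improved Cre mRNA, and your larvae look as expected. Go ahead with the same dose.

To size the session, divide the larvae wanted by the healthy fraction times the fully converted fraction. With this reagent, expect a little under half of injected carriers to meet both conditions. All offspring of your homozygous father are carriers, so about 65 fertilised eggs should just suffice, and 80 to 90 leave a margin.

Keep uninjected and mock-injected siblings alongside them. At four days, choose healthy larvae that are evenly red and have no remaining green.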